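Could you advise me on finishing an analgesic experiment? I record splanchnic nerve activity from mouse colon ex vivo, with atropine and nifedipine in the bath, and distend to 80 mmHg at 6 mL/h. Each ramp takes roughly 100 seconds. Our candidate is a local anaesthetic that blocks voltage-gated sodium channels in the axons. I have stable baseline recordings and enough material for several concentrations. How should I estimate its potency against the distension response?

A hasty estimate would count any gradual loss of signal as inhibition and overstate the potency, so include vehicle preparations that follow the same timetable.

Your ramps can stay as they are. Short distensions mislead when a drug depends on substance P release or signalling, because they recruit little of that pathway. Those drugs need prolonged filling to high pressure. Yours blocks the channels that carry action potentials, and every spike you record depends on such channels, whether or not any peptide has been released.

Take the last stable ramp as your baseline. Apply increasing concentrations, let each equilibrate, and repeat the same ramp at fixed intervals. Subtract resting firing and calculate the area under each pressure-response curve. Percentage inhibition is 100 × (1 − treated area / baseline area). Correct for the drift seen with vehicle, then fit inhibition against log concentration to estimate the IC50. Finish with a washout to look for recovery, and confirm that the pressure-volume relationship has stayed the same. Report the result as potency against firing evoked by this ramp.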